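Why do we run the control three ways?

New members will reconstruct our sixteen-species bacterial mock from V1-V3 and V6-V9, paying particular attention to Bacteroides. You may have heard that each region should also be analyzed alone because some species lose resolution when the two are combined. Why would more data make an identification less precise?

The software fits counts instead of intersecting lists. One possible explanation is that PCR bias and sequencing errors make it recruit extra references to explain uneven counts.

1. Profile the mock jointly, because average resolution improves.
2. Run each region with the same reads, references and filters, because a substantial minority of species resolve better in their best region.
3. Merge groups by species, drop species under 0.1% and renormalize, so runs are comparable.
4. Report exp(Shannon entropy) over all Bacteroides candidates for each of the three runs, so any loss is visible.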